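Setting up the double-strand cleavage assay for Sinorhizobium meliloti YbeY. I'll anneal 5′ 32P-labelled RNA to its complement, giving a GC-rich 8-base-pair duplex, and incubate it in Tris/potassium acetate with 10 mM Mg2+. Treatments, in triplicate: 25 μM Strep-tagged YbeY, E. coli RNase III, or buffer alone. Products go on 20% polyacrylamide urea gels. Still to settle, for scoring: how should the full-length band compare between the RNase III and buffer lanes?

The comparison depends on whether RNase III can use this duplex. The E. coli enzyme is a dimer whose catalytic domains and double-stranded RNA-binding domains contact an extended stretch of A-form helix. Good substrates have about two helical turns, roughly 20 base pairs or more, and even minimal engineered substrates need around 11 or 12. Its usual products from long duplexes are about 11 to 15 base pairs long. Your 8-base-pair duplex is therefore shorter than what the enzyme normally leaves behind. Magnesium at 10 mM supports catalysis, but cannot supply the missing binding surface.

I also wondered whether such a short duplex would melt during incubation. A GC-rich RNA 8-mer in salt and magnesium will probably stay largely paired at ordinary assay temperatures, although very low strand concentrations would weaken it. That is a secondary concern, since a perfectly annealed duplex would still be too short. Any melted fraction matters more for YbeY, because cleavage of free strands could be mistaken for double-strand activity.

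You should expect the full-length band to be essentially equally strong in the RNase III and buffer lanes, with little or no specific product. That would not mean that the RNase III is inactive, but it leaves you without a working positive control. An intact band in the YbeY lane would likewise say little about its ability to cut longer double-stranded RNA.

Before scoring, I would switch to a fully paired duplex of about 30 base pairs or more, anneal it with a modest excess of unlabelled complement, and confirm pairing on a native gel. On that substrate, RNase III should markedly deplete the full-length band relative to buffer and give shorter labelled products, providing a meaningful comparison for YbeY.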